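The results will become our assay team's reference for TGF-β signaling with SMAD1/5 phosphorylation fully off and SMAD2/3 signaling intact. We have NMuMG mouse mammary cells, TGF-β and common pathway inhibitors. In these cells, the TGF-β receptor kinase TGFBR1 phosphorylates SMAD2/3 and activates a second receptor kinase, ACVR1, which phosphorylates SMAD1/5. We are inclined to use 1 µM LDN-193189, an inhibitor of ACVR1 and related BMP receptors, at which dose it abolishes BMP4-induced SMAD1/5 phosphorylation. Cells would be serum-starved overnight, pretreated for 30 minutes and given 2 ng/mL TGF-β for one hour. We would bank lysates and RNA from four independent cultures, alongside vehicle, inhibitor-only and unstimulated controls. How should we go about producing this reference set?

Does abolishing the BMP4 response show that this dose will abolish the TGF-β response? BMP4 signals largely through BMPR1A and BMPR1B, whereas here TGFBR1 activates ACVR1. The dose has therefore been validated on a different receptor complex. LDN-193189 inhibits purified ACVR1 at nanomolar concentrations, but it competes with millimolar ATP in cells. If that raises the effective half-inhibitory concentration to 30 to 100 nM, then 1 µM leaves about 3 to 10 percent of the activity. With TGFBR1 continually activating ACVR1, and the SMAD1/5 response near its peak at one hour, that could leave a visible signal. For a reference defined as fully off, this matters.

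Could I just raise the dose? Cutting the remainder tenfold would take about 10 µM, where LDN-193189 also inhibits TGFBR1 and other kinases, endangering SMAD2/3. Would light inhibition upstream work better? SMAD1/5 depends on two kinases in series, so their inhibition should roughly multiply. Halving TGFBR1 activity could take a 5 percent remainder to 2.5 percent, or lower if the response is steep. Meanwhile, 2 ng/mL TGF-β is about 80 pM, near saturation for SMAD2/3, so that branch may tolerate a modest reduction.

Are timing or background BMP further problems? Thirty minutes is ample for a permeable inhibitor to equilibrate. Overnight starvation lasts many times longer than SMAD phosphorylation persists, and the controls would reveal any BMP signal from the cells themselves. Neither concerns me.

I think residual SMAD1/5 phosphorylation with LDN-193189 alone is a substantial risk, though I cannot be sure of its size. Before banking, I would run one pilot with 1 µM LDN-193189 plus the TGFBR1 inhibitor SB-431542, titrated from zero to about 0.5 µM, under the planned TGF-β stimulation. I would blot for both branches and choose the lowest dose that leaves phospho-SMAD1/5 indistinguishable from inhibitor-only background while phospho-SMAD2/3 matches TGF-β alone. Only a condition meeting both criteria should be used for the four banked cultures, and I expect it to be a low-dose combination.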